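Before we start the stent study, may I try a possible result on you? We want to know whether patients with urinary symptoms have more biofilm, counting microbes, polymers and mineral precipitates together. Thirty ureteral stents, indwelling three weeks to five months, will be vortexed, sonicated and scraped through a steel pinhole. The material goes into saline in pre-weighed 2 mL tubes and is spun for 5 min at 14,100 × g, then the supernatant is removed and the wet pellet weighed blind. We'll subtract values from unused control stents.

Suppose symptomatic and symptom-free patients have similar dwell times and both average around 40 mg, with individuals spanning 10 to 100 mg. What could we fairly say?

Since you define biofilm as microbes, polymers and minerals together, wet pellet mass suits your question. A heavily mineralised deposit counts legitimately, so what matters is whether weighing or recovery could hide a difference between the groups.

I would first consider material that isn't deposit, namely leftover saline and polymer shaved off by the pinhole. A few microlitres of supernatant add a few milligrams, and your unused stents should capture much of that, along with the shavings. Water within the pellet is part of wet mass and varies with composition, but concealing a large difference would require one group's deposits to be systematically much wetter. Nothing here suggests that, and tube-to-tube errors of a few milligrams are small against a 90 mg range.

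Incomplete recovery is the other possibility. Some material will stay in the lumen, and some soluble polymer and mineral will leave with the supernatant. However, cells and crystals pellet readily at that force, and a couple of millilitres of saline should dissolve roughly a milligram or less of the usual stent minerals. To erase a real difference, losses would need to be substantial and concentrated in one group, which seems unlikely with three removal methods and similar dwell times.

You could fairly say that recovered wet biofilm mass varied about tenfold between patients, but was not detectably greater in those with symptoms. Assuming about fifteen per group and a standard deviation near 25 mg, the 95% interval for the difference would be roughly plus or minus 20 mg. That argues against a large effect, such as a doubling, while leaving a modest one possible. It would suggest that total deposit is not the main determinant of symptoms in these patients, without settling whether particular organisms or the location of deposits matter.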